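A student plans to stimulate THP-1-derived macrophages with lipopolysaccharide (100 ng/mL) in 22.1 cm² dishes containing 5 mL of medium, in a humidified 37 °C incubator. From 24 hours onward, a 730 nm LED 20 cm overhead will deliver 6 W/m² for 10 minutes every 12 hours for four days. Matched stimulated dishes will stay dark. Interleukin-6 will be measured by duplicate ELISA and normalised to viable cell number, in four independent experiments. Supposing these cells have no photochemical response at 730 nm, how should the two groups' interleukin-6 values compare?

Light can affect cells only if it is absorbed, and absorbed energy either drives chemistry or ends up largely as heat. With photochemistry excluded, the remaining question is whether the LED warms the dishes enough to alter interleukin-6 secretion.

An irradiance of 6 W/m² over 22.1 cm² supplies about 13 mW, or 8 J in ten minutes. Warming 5 mL of medium takes about 21 J per degree, so even if all the light were absorbed and no heat escaped, the temperature would rise by only about 0.4 °C. In practice, the medium is just over 2 mm deep, and water, phenol red, polystyrene and a cell monolayer all absorb very little at 730 nm. The shelf may absorb some light, but it also conducts heat away. A rough estimate of the real rise is hundredths of a degree to a tenth, comparable to normal incubator fluctuation, and it disappears long before the next exposure. That is too small and brief to change cytokine output, viability or evaporation appreciably.

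The two groups should therefore have essentially the same interleukin-6 per viable cell. Both will show strong lipopolysaccharide-induced secretion, much of it occurring before illumination begins, and differences across the four experiments should reflect ordinary culture and ELISA variation.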